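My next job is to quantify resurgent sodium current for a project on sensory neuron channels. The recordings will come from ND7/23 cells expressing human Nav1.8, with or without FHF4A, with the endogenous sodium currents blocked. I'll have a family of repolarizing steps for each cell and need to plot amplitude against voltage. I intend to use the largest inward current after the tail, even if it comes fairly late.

Could a late peak mislead me? It could with Nav1.9 in HEK293 cells, where a sustained current develops even without FHFs and the early resurgent hump needs its own measurement. But my channel is Nav1.8. In cell lines, its delayed current with A-type FHFs is true resurgence: it decays, and controls show only tails. Restricting myself to the first few milliseconds could cut off the signal I want. I'll subtract linear leak, take the peak after the tail, and normalize to the transient current as usual.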